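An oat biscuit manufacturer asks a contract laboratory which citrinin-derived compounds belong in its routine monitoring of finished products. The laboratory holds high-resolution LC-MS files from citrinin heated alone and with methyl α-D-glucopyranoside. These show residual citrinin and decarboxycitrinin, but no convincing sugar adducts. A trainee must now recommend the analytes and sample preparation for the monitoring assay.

**1. Most analysts would first list only the two compounds already seen. What could that miss?**

It could miss starch-bound citrinin. Methyl glucoside can degrade citrinin without giving recognizable adducts, even though starch forms them. The files therefore cannot justify leaving bound forms out.

**2. What experiment would supply the missing target?**

Heat citrinin dried onto actual starch for an hour at 140 °C, with separate starch and citrinin controls. Add water and heat-stable α-amylase, allow 30 minutes at 95 °C, and clean up for LC-MS. Since hardly any intact ester appears, subtract both water and CO₂ from the sum of citrinin and sugar. The protonated glucose product falls at 369.154 and its disaccharide homologue at 531.207.

**3. What should the trainee recommend?**

The assay should cover citrinin, decarboxycitrinin and the 369 conjugate, using triple-quadrupole transitions tuned on that digest. Biscuits need α-amylase followed by overnight amyloglucosidase at 55 °C. Experience with this approach is sparse, so it should first be checked on spiked and unspiked bakes. Conjugate values will be semiquantitative and cannot establish safety.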